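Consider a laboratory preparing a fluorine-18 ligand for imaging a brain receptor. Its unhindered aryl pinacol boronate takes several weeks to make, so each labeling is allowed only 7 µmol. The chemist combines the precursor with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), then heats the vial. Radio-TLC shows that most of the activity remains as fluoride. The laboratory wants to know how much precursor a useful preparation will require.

Before spending more precursor, change the order of addition. Dissolve the dried [18F]TBAF in 200 µL n-butanol, add 7 µmol copper complex in 100 µL DMA, and stir for 5 minutes at room temperature. Only then add the boronate in 300 µL DMA and heat at 110 °C for 10–15 minutes. At low loading this can roughly double conversion, so combining everything at once exaggerates the precursor requirement. A copper–fluoride complex may form first, although this is unproven. Because the evidence is narrow, confirm the benefit on your substrate with replicates of both orders.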